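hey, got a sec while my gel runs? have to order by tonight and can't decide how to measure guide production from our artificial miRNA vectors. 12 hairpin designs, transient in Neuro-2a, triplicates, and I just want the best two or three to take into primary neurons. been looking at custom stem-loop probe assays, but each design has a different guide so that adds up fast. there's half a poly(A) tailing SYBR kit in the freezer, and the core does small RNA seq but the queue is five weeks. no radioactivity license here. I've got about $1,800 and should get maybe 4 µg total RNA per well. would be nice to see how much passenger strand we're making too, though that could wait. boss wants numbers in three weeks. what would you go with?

I'd use the poly(A) SYBR kit. Twelve custom probe assays would probably exceed your budget, and sequencing misses your deadline.

1. Tonight, order a forward primer per guide, reference primers such as miR-16, and cheap passenger primers for later. Check the kit covers about 45 RTs and includes its universal reverse primer.
2. Add synthetic RNA guides for standard curves (roughly $1,000, but check price and delivery), since primer differences can scramble the ranking.
3. Harvest at 48 hours, retain small RNAs, DNase treat and use about 500 ng per RT. Include empty vector, no-RT controls and melt curves.
4. Measure target knockdown too, if Neuro-2a express it, and let that decide. Otherwise, use a reporter.

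Freeze spare RNA from the winners for sequencing, which shows strand ratio and processing accuracy.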